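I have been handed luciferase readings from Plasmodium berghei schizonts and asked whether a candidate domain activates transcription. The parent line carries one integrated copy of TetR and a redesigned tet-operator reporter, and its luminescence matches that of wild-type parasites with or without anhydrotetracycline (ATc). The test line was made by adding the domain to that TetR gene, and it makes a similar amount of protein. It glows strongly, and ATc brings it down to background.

I will subtract the treated signal from the untreated signal, per parasite, and test that difference across independent experiments. I can assign it to the domain.

I would hesitate if TetR drove this reporter unaided, as it can in *P. berghei*, because ATc would then remove that baseline along with the domain's contribution. But the parent is already a matched, single-copy TetR-only line, and it gives no light above background. The drop with ATc therefore equals the excess over TetR alone, and I can go ahead with the simple subtraction.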